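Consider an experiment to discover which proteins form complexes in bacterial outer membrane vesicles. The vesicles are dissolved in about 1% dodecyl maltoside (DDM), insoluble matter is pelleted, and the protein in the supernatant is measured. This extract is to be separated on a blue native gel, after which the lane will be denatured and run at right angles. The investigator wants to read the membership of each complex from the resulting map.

Begin with how a spot gets its position. Subunits travel together in the native gel and part company in the denaturing gel, so each complex produces a vertical column of spots. If it spreads along the native lane, its subunits become horizontal streaks, and even a plentiful complex can go unrecognised.

Next, consider what enters that lane. Detergent dissolves the vesicles' lipid along with their protein, and excess lipid is the suspected cause of such spreading. Once carried in micelles, it neither pellets in a clearing spin nor lags behind like salt on a desalting column.

We therefore need a barrier that holds complexes while letting micelles escape. DDM micelles are roughly 70 kDa, which points to a 100 kDa ultrafilter, since tighter membranes would concentrate them. The complexes must also remain soluble, so the replacement liquid needs detergent. These requirements give the procedure, all of it done cold.

1. Hold back some original extract as a reference.
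2. Dilute the rest about tenfold with native sample buffer containing 0.5% DDM, taking 100 µl to 1 ml, for instance.
3. Return it to its starting volume on a 100 kDa regenerated cellulose filter. Try brief spins near 3,000 × g, mixing gently in between.
4. If desired, repeat using 0.1% DDM.
5. Measure the protein again. Immediately before loading, add Coomassie G-250 to one quarter of the detergent concentration, or about 0.125% dye for 0.5% DDM.

This reasoning does not prove that lipid is removed, and the practical evidence is limited to one species. Test it with equal protein loads of unwashed, once-washed and twice-washed extract, and keep the fewest washes that produce tight columns. Look for targets lost to the filtrate and for newly appearing subcomplexes, and regard native masses as estimates. Persistent streaking or a rare complex calls for a glycerol gradient with detergent present.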